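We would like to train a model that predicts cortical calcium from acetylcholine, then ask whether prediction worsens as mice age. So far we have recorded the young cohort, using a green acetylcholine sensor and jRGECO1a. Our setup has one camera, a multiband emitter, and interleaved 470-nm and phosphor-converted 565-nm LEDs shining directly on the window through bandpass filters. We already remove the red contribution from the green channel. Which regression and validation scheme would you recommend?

Lagged ridge regression, tested on held-out sessions, is a reasonable start, but your target may contain your predictor. That 565-nm source also gives off violet light near 425 nm, which can escape its bandpass and put green fluorescence into the calcium frames. A model could learn those shared sensor and blood-volume fluctuations, and cross-validation would reward it. Differences in sensor expression could then resemble aging. Your present correction does not address this.

Before recording more mice, place a 450-nm longpass in the 565-nm beam. Image an animal expressing only the green sensor, with and without the filter, since the leak's size is not well known. If the signal falls by more than ordinary transmission loss, record the young cohort again and keep the filter for both ages.

Afterward, remeasure the red-into-green coefficient C with purified protein and a blank at your final settings. Where needed, apply F470 − C × F565, then compute ΔF/F and fit the model. Check suspiciously strong zero-lag prediction in mice with a ligand-insensitive green sensor.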